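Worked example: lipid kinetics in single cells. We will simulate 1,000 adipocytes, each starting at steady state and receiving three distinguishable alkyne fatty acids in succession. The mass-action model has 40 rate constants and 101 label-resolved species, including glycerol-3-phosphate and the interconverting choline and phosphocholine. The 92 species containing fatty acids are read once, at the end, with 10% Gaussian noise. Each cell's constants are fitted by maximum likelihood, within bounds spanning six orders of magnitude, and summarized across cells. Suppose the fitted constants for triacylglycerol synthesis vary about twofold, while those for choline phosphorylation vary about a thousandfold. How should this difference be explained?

The spread of a fitted constant combines whatever variation you put into the simulated cells with the uncertainty of recovering it, so start with what the measurements can constrain. Triacylglycerol synthesis has measured substrates and products. Because the three labels arrive in succession, their distribution among diacylglycerols and triacylglycerols gives timing information even from one final reading. With 10% noise and 40 constants fitted together, a twofold spread is plausible from estimation error alone.

Choline and phosphocholine contain no fatty acid, so they are neither labelled nor measured. They affect your observations only through the supply of headgroup for phosphatidylcholine synthesis. Faster phosphorylation can be offset by faster dephosphorylation, leaving the same steady-state pool, and a different pool size can be offset by the downstream constant. Very different parameter sets therefore predict almost identical values for all 92 species. The fit can land anywhere along that ridge, and bounds spanning six orders of magnitude easily accommodate a scatter of three.

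Incomplete optimisation could add scatter too, but fits stuck in poor minima would have worse likelihoods. Here I would expect widely separated estimates to fit about equally well, so more starts would not bring them together.

The difference most likely means that triacylglycerol synthesis is identifiable from this readout and choline phosphorylation is not. The thousandfold range reflects noise, starting values and bounds, and is no evidence that cells differ more in choline kinase activity. Plot the estimates against their generating values, and profile the phosphorylation likelihood in a few cells, where you should see a broad, flat region. Report only a constrained combination, such as flux into phosphatidylcholine. Measuring choline and phosphocholine would help fix the ratio of the opposing rates, but separating them would probably require a time-resolved choline tracer.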